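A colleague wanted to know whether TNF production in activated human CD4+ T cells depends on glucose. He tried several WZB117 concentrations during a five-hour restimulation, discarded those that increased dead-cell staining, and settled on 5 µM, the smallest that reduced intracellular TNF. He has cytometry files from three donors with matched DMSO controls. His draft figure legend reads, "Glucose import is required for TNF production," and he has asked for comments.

The legend goes beyond the data. In these cells, WZB117 can lower oxygen consumption at just 1 µM, whereas glycolysis stops completely only around 100 µM. His gentle dose could have impaired respiration while leaving considerable glycolysis running, and a dead-cell stain would reveal neither. He needs to titrate the drug against both pathways on one plate.

He should first record baseline oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) in flux medium with glutamine and no glucose. Separate wells then receive DMSO or 1, 5, 12.5, 25, 50 or 100 µM drug and are followed for about 25 minutes. This interval is the most informative, because there is no glucose import to block and any OCR loss needs another explanation.

Next he should inject glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to confirm that the acidification comes from glycolysis. Comparisons must be time-matched, since glucose itself lowers OCR.

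For each dose, glycolytic inhibition is 1 − ΔECAR(drug)/ΔECAR(DMSO), using the rise after glucose. Retained respiration is the ratio of OCR just before glucose to baseline OCR, divided by that ratio for DMSO. A dose passes only if glycolysis is strongly inhibited while respiration and viability remain within the DMSO spread across donors. It must also pass in his restimulation medium over five hours, because serum and glucose may alter potency.

He should expect every dose to fail. If so, he should describe WZB117 as inhibiting both pathways and test TNF by removing and restoring glucose, or by substituting galactose. Any replacement drug needs the same screen. He should also see whether a respiratory inhibitor, matched to the OCR loss, reproduces the TNF decrease.

Support for this concern is narrow and varies between laboratories. Neither direct mitochondrial inhibition nor a resulting cytokine effect is established, so his own measurements should decide the legend.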